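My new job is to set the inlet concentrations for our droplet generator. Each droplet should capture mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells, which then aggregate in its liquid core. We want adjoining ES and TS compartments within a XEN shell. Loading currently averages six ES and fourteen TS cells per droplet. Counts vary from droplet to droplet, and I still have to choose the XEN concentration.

The usual approach is to load generously so that no droplet runs short, but surplus XEN can surround ES before TS attaches, because it holds ES more tightly. I will aim for four or five per droplet, calculating concentration as that count divided by droplet volume. Random loading will still overfill some. Since reports from other labs are mixed, I will also test means of three, seven and ten with ES and TS unchanged. Lineage stains on days 1 and 3 will show which setting retains ES–TS contact and ultimately coats both.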